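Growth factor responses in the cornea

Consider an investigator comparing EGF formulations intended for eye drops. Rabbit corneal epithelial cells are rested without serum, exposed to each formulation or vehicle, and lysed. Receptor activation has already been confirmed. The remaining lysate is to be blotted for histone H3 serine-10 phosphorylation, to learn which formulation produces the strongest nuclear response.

A phosphohistone band forms when an antibody recognizes the phosphate together with nearby residues. Dimethylation of lysine 9 prevents many H3S10ph antibodies from binding. Because the detectable EGF-induced increase in starved human fibroblasts falls on these dimethylated tails, a similar response in cornea could make every formulation look inactive.

Use an H3K9me2S10ph antibody as the principal probe, with conventional H3S10ph and total H3 on parallel blots. First establish its specificity on dots containing 0.5 and 1 µg of unmodified, K9me2, S10ph and doubly modified peptide. Only the last should react.

Starve cultures for about 24 hours and verify similar cell cycle distributions, as mitotic cells are rich in the dual mark. Sample several times around 30 minutes, block with BSA, and work within each antibody's linear range. For each mark separately, divide by the loading control and then by the mean normalized vehicle value.

The fibroblast pattern has not appeared consistently across laboratories. Compare both marks in a corneal pilot before ranking the formulations.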